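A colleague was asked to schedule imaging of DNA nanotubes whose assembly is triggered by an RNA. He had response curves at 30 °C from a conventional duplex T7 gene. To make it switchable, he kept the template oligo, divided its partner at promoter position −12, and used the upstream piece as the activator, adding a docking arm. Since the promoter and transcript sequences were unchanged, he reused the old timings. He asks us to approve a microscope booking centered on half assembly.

The booking is probably too early. His redesign puts a nick in the non-template strand at −12, which slows transcription even with perfect annealing. He should allow roughly twice as long for the RNA-driven response. On the present schedule, he could see few nanotubes and wrongly blame the tiles.

The best repair is to move the break across the duplex. The non-template oligo should run uninterrupted from docking arm to transcript end. The template should stop with its 3′ end at −12, and the activator, added at one equivalent or more, should provide the rest. His old timings then become a reasonable first guess.

If he keeps his design, he should recalculate the trigger midpoint as lag + (free inhibitor + half the target concentration) / RNA production rate, provisionally halving the old rate. This assumes steady synthesis and rapid one-to-one binding, and tube growth may add time.

The size of the slowdown is not firmly established. Before booking, he should follow both versions over time with intact and no-activator controls, using one enzyme batch.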